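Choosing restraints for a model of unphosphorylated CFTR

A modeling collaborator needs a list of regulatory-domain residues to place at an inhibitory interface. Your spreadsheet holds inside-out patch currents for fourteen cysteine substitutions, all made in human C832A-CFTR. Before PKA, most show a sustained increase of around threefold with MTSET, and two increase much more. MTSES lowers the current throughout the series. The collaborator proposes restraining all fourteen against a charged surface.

**Check the hit list before modeling.** Most of those restraints may reflect the starting construct. Cytoplasmic MTSET doubles or triples C832A current both before and after PKA, so a threefold gain that outlasts washing is no evidence for a particular site. MTSES suppresses the same construct severely and permanently at 50 µM. Together, these effects can imitate a charge-sensitive interface.

1. Exclude the MTSES values from restraint selection.
2. Obtain matched parent and mutant recordings. Use 1 mM ATP for at least three minutes, 50 µM MTSET to a plateau, washout in ATP, and then 75 nM PKA.
3. Divide the leak-subtracted post-MTSET current by the ATP-only current to get F, and by the final PKA current to get A. Report both, as tiny baselines destabilize F.
4. Keep only positions with F significantly above the parent's. Real responses can be around ten- to twentyfold.
5. Test those positions with alanine, because an adduct may merely disrupt neighboring residues.

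Reports of the background responses are limited and inconsistent, so verify both on your rig before sending the list.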